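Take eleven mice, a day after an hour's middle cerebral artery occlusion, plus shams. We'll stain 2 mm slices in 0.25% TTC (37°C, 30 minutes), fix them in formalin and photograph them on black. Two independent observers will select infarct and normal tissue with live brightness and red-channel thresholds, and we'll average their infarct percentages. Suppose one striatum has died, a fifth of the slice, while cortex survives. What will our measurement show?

Dehydrogenases in living tissue reduce colourless TTC to an insoluble red formazan. A day after the occlusion, dead striatum has lost most of that activity and stays cream-white, while half an hour in warm 0.25% TTC is enough to turn surviving cortex red.

Since we set the thresholds by eye, could we be sorting pixels into the wrong class? To shift the result much, large areas would have to look alike, as they might in a faint or patchy injury. Here we have a solid pale core, red cortex and a black background. The red channel separates both kinds of tissue from the background, and brightness separates white from red, with each observer seeing the selection on the image as it changes. The doubtful pixels lie mainly along the infarct's rim and in naturally pale tracts such as the corpus callosum. As a rough estimate, these could move the result by a few percentage points, which would neither hide nor create a lesion covering a fifth of the slice. Averaging two observers softens their individual choices, and the shams show us how much normal pallor gets counted.

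We will therefore see a clear pale striatum on the occluded side, beneath red cortex and opposite a red, healthy hemisphere. Our measurement will show an infarct of about 20% of that slice, with shams close to zero.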